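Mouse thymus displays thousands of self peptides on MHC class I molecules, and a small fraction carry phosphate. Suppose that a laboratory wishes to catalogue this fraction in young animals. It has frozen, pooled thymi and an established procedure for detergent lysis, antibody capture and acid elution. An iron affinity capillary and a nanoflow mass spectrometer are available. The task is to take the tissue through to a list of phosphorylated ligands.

The most consequential choice is the cleanup, which should use hydrophilic interaction chromatography (HILIC). Conventional C18 can let polar peptides escape while concentrating detergents and polymers that suppress ionization. Weakening its eluent to exclude β2-microglobulin also leaves hydrophobic ligands behind. HILIC holds the peptides while these detergents and polymers largely wash through.

1. Include 100 U/mL Benzonase and 2 mM MgCl₂ at lysis, since co-purified DNA can plug the capillary. EDTA sequesters the magnesium that the enzyme needs. Capture, elute and dry the peptides.
2. Add phosphopeptide standards to monitor recovery and esterification.
3. Pack a tip with 10 µL of polyhydroxyethyl aspartamide (12–20 µm, 200 Å) above glass fiber, centrifuging at 350 × g.
4. Pass through 100 µL each of 0.5% formic acid, binding solvent (90% acetonitrile, 20 mM ammonium formate, pH 3), 200 mM ammonium formate and water. Equilibrate twice with binding solvent.
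5. Dissolve the sample in 10 µL of 200 mM ammonium formate, add 90 µL of acetonitrile and load. Wash with 100 µL of binding solvent.
6. Collect two 100 µL elutions in 50% acetonitrile/0.2% acetic acid. Unbuffered formic acid would release retained proteins.
7. Examine an aliquot for polymers, β2-microglobulin and peptide abundance to decide how much to enrich.
8. Dry the eluate, then dry it twice from methanol. In a fume hood, esterify with 80 µL of anhydrous 3 M methanolic HCl for 15 minutes, dry and repeat. This stops carboxylates from binding iron, while longer reactions increase side products.
9. Apply to Fe-NTA at 0.5 µL/min in 50 µL of 1:1:1 methanol/acetonitrile/0.01% acetic acid. Search the enriched fraction's spectra with +14.0157 Da on Asp, Glu and C-termini.

Evidence for HILIC's advantage is limited and concerns total HLA peptides. Clean samples may gain less, so compare both cleanups on a divided eluate when tissue permits.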